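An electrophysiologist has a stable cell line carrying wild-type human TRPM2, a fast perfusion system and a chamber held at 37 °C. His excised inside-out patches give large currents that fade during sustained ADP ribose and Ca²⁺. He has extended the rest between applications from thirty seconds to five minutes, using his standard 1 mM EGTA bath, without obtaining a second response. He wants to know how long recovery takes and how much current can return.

Replace the resting bath with 10 mM CDTA, free of Mg²⁺ and ADP ribose, to bring Ca²⁺ down to low picomolar levels.

The reason follows from detailed balance. A ligand that drives channels into a state must bind that state more tightly, so micromolar activation says little about how much Ca²⁺ holds channels inactivated. Let K be the inactivated state's apparent dissociation constant. If binding equilibrates quickly, a fraction K/(K + [Ca²⁺]) is empty. If only empty channels recover, at rate k₀, then

recovery rate ≈ k₀/(1 + [Ca²⁺]/K).

EGTA leaves about 1 nM, apparently far above the human K. In that range, lowering Ca²⁺ speeds recovery almost proportionally.

1. Mix 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, and adjust to pH 7.1 with NaOH. Mg²⁺ would compete for CDTA, and ADP ribose would stabilize the Ca²⁺-bound state.
2. Before using any other chelator, estimate free Ca²⁺ as its apparent dissociation constant times total contaminating Ca²⁺, divided by unbound chelator.
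3. Add 10 µM dioctanoyl-PIP₂ and 200 µM AMP to every bath to maintain PIP₂ and block TRPM4-like currents. Buffer the pipette with 1 mM EGTA.
4. Inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺.
5. Wash, probing between ten seconds and several minutes with a few rapidly exchanged 1–2 s agonist pulses. Recovered channels inactivate unusually fast, so every pulse depletes them.
6. Fit normalized peaks against cumulative wash time, excluding pulses. Report the time constant and the plateau, which will probably be partial.
7. Apply equal EGTA and then CDTA washes to one patch. Recovery only after CDTA supports trapping. Use zebrafish TRPM2 as a positive control.

The human evidence remains qualitative. Picomolar values are calculated from 25 °C constants, intermediate levels are untested, and CDTA might remove structural metals. The result does not establish recovery in living cells.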